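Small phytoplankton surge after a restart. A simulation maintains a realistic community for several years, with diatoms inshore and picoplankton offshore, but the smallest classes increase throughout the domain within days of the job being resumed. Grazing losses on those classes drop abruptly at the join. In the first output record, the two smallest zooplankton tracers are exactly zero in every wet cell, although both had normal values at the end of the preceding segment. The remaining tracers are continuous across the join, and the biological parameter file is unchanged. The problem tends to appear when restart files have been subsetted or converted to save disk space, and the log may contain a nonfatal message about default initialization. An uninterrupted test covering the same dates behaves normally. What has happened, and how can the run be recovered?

The two smallest zooplankton were almost certainly not read from the restart file and were initialized to zero. Subsetting or conversion probably dropped or renamed them. Because their growth is proportional to their biomass, they cannot recover from zero, and their prey are released from grazing.

Compare the original and processed restarts, using ncdump -h for NetCDF, and check the values of both tracers. If they are missing or zeroed, the processing is responsible. If they are intact, check their names, dimensions and per-tracer initialization flags against what the model expects.

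Discard everything after the join and resume from the original restart, or rerun from the latest complete checkpoint. If neither survives, copy both fields from the nearest instantaneous output into the restart, filling every required time level. A time average or small positive seed is a last resort. Treat either patch as approximate, and exclude the following weeks to months until the community settles. Avoid retuning the biology.

Verify the repair against the uninterrupted test over a week or two, and inspect earlier joins for the same fault. To prevent a repeat, make missing tracers a fatal error, compare tracer inventories across each join, and save space with lossless compression, such as nccopy -d 4.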